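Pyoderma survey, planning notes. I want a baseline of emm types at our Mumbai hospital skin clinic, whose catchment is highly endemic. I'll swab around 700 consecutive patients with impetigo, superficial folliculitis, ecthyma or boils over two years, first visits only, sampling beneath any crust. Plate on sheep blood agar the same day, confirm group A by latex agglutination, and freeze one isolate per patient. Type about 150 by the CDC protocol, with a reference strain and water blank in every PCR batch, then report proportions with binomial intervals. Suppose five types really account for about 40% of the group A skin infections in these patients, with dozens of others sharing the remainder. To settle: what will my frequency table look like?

The table should show a few modest leaders and a long tail. Of 150 isolates, about 60 should belong to the five common types, giving a combined 40% with a 95% interval of roughly 32–48%. The other 90 or so will be spread across dozens of types, many appearing only once or twice.

Could keeping one isolate per patient distort this? Some patients will carry a second strain, in the same sore or another, and I will miss it. However, I am estimating frequencies across patients, and one colony picked without regard to type is close to a random draw from each. To change the picture, mixed infections would have to be common, and particular types would have to be consistently overlooked within them. Even if one patient in ten carried two types, the pick would affect only about 15 isolates, with gains and losses largely cancelling. Any net shift should be well inside the sampling error of about eight percentage points.

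The expectation therefore holds, and one isolate per patient is enough. The five leaders will average about 12 isolates each, or 8%, with intervals of roughly 4–14%. Their order will be uncertain, a runner-up may enter the top five by chance, and some rare types will be absent. I will report a diverse population with no dominant type, in which the top five make up about two fifths.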